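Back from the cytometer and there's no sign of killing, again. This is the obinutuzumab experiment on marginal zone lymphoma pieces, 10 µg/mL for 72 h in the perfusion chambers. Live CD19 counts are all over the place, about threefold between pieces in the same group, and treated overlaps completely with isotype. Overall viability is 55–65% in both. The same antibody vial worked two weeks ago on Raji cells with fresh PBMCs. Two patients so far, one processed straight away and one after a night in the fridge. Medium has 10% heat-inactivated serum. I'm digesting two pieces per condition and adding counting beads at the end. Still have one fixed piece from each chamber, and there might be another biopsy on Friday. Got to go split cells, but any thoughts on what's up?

My best bet is that the pieces lack working effector cells, although with threefold scatter and two pieces per condition, you could also be missing substantial killing. The Raji result suggests the vial is fine, but that assay had fresh PBMCs supplying NK cells.

1. Effectors may be scarce. Lymphoma tissue often has few NK cells, and cold storage can reduce their activity. Add autologous or donor NK cells, starting around one to five per target in suspension, before relying on them to enter tissue. Heat-inactivated serum removes complement, but obinutuzumab depends little on that.
2. Sampling noise may hide the effect. Beads can't correct for piece size, tumor content or digestion yield. Weigh the pieces, use at least five or six per condition, and report tumor cells relative to T cells as well as per milligram. CD19 can fall after anti-CD20 treatment, so check your gate with CD79a and light chain.
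3. Antibody may not reach the center. Keep pieces about 1 mm thick or less, which also helps oxygenation.
4. Background death may be narrowing your window. Viability of 55 to 65% is unsurprising at 72 hours, so process immediately and harvest at 24 to 48 hours. If the pieces sit between collagen sponges, check the medium for washed-out lymphocytes and embed in 0.5% agarose instead, which improves retention and viability.

Before Friday, reanalyze your existing files as B to T cell ratios, which may remove much of the scatter. Then section the fixed pieces for H&E, PAX5, cleaved caspase-3, CD68 and an NK marker. Dead centers in both groups point to culture conditions, while extra apoptosis only at the treated rim suggests limited penetration. Check CD20 in the pathology reports too, along with any recent rituximab.

If the biopsy comes, make part into a suspension and run isotype versus obinutuzumab, each with and without NK cells, overnight in triplicate, with Raji alongside. Killing only with added NK cells implicates effectors, while killing without them points to access or noise in the pieces. If tissue is tight, prioritize that plate.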